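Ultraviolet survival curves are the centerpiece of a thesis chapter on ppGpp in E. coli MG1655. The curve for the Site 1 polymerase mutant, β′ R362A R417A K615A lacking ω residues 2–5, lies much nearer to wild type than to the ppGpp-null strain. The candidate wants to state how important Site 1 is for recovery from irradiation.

Repeat the curves with β′ K615A I619A D622A Q623A and full-length ω, and verify loss of binding first. The reason follows from occupancy.

At free ppGpp concentration L, the occupied fraction is L/(Kd + L). Removing contacts worth ΔΔG multiplies Kd by exp(ΔΔG/RT). If stress raises L to ten times the original Kd, even a tenfold loss of affinity leaves half the sites filled. A mutant therefore mimics an empty site only when its Kd far exceeds L.

The existing allele mainly sacrifices phosphate contacts and keeps guanine recognition, so continued occupancy is plausible, though unproven. The replacement removes guanine packing and hydrogen bonding, bringing sensitivity close to the null.

To check, titrate elongation complexes at concentration C against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose, and fit fraction bound = Bmax × C/(Kd + C). Wild type should yield a curve, while the replacement should barely bind. Also confirm that it does not further sensitize ppGpp-null cells. A small gap at low doses may reflect additional targets.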